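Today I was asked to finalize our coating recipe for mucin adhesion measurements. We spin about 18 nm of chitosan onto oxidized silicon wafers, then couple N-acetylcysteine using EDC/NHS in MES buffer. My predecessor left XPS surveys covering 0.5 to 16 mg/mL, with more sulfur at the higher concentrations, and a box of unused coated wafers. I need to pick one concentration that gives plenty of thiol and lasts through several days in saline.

A rushed answer would count every sulfur atom in those surveys as grafted thiol, although some could be leftover MES or unwashed reagent. Routine peak fitting and controls will handle that.

Is there any deeper reason to distrust the rise? There would be if a film this thin sat on gold. Excess thiol can apparently push adsorbed chitosan off that metal and bind in its place, so sulfur climbs as coating disappears. I would then have to screen for thinning and rising gold before comparing loadings. But my films sit on silicon oxide, which thiols do not bind under these conditions. I can optimize for loading in the normal way.

1. I will repeat the series on the spare wafers, holding EDC at 0.2 M and NHS at 0.05 M for one hour at 37 °C as starting conditions.

2. I will include buffer-only and EDC/NHS-only wafers for background, and thiol without EDC/NHS at each concentration to estimate simple adsorption.

3. I will check that the pH is near 6.5 once everything is added, because acid dissolves chitosan on any support. Afterward, every wafer gets the same thorough rinse.

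4. I will collect high-resolution S 2p spectra and separate thiol or disulfide near 164 eV from MES or oxidized sulfur at 168–169 eV. The blanks will show whether weak peaks exceed the background.

5. I will calculate total sulfur times the 164 eV area fraction, then compare it with the matching adsorption control. The excess is my estimate of grafting.

6. I will select the lowest concentration where that estimate stops increasing. If it lies near the top of the range, that is acceptable.

7. I will leave that coating in saline for the length of an adhesion experiment and confirm that film and thiol remain. Then I can write up the recipe.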